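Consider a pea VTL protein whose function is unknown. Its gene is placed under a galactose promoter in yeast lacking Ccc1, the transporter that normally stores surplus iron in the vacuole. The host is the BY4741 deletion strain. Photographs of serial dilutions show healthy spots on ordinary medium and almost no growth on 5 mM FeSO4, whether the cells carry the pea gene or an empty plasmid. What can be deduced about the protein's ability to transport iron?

Growth on high iron depends jointly on the introduced protein and the host's own physiology. Absent growth therefore has at least two explanations: the protein is inactive, or its activity is insufficient in this host. Replication holds the host constant and cannot separate them. It follows that the host must change. DY150, from the W303 lineage, can reveal VTL rescue that BY4741 conceals, though how generally is unknown. Repeat the comparison with empty plasmid in DY150 Δccc1, with positive controls in that background, before deducing anything, and begin future candidates there.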